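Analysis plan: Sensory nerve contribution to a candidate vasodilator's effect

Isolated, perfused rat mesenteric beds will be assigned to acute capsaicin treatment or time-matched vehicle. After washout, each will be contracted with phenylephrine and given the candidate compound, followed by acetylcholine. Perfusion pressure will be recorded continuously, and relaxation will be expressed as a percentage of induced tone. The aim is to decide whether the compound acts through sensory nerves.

Normal acetylcholine relaxation will not count as proof of selectivity, because peptide released by capsaicin can nearly abolish stimulated endothelial nitric oxide (NO) while prostanoids conceal the loss. We will assess NO separately in companion beds, before treatment and at dosing time, using 100 nM acetylcholine under 10 µM indomethacin and 70 mM KCl. Our primary contrast will be the compound's relaxation after vehicle minus that after capsaicin, at matched tone, under indomethacin and 100 µM nitro-L-arginine (at least 45 minutes). A persisting difference will support neural involvement. Otherwise, any loss will be called "capsaicin-sensitive", attributable to nerves or NO.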